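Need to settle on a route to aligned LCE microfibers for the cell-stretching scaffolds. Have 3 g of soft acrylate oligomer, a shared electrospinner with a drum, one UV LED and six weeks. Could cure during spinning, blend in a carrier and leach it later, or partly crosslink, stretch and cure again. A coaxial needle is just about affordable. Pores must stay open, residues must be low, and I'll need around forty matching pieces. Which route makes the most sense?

I'd partly crosslink, stretch and cure again, using a little carrier to make the oligomer spinnable and the LED to set the fibers as they form. Stretching gives more reproducible molecular alignment than the drum alone, and processing whole sheets gives you matching pieces.

1. Start with 20 to 25 wt% solids in 3:1 chloroform/DMF, with high molecular weight PEO at 5 to 10% of solids and about 2% photoinitiator matched to your LED. Spend no more than 0.5 g on trials.
2. Spin at about 0.5 mL/h, 12 to 18 kV and 15 cm onto nonstick foil, with the drum surface moving at 5 m/s or more. Shield the needle from UV, and use just enough light to stop fibers merging, so acrylates remain for the second cure.
3. Transfer the sheet to a frame, stretch it 50 to 100% as tolerated, and cure both sides under nitrogen, well below the clearing temperature. A purged bag will do.
4. Keeping it framed, wash in water to remove PEO, then ethanol to remove initiator residues. Return it to water and freeze-dry to keep the pores open.
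5. Cut all forty pieces, plus spares, from two or three sheets, and match them by mass.

Allow two weeks for trials, two for production and two for checks, including an extract cytotoxicity test. Check the first washed sheet by SEM and confirm that it contracts reversibly on heating before committing the rest.

If fibers merge even at full light, try warming the drum to about 50 °C, staying below the uncured blend's clearing temperature. Faster curing can outweigh the extra flow, but may not in your blend, so compare washed scraps spun with and without heat.

If the partial cure proves hard to reproduce, cure fully during spinning. Alignment will be weaker unless the fibers gel quickly, but may be enough if an external rig does the stretching. Buy the coaxial needle only if fibers still fuse after week two, since a washable PVP sheath keeps them apart until cured.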